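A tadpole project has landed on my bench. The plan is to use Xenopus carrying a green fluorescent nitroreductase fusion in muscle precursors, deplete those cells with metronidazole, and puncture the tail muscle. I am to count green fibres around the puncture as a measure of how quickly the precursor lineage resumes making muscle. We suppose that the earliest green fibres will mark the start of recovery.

Those earliest fibres are the ones I should be slowest to trust. When zebrafish larvae are wounded after pax7b precursors have been ablated with NTR-mCherry, fibres take on a short-lived red label that demonstrates neither precursor survival nor lasting repair. I have a different animal and fluorophore, so I need to check whether it happens here. If it does, I would date recovery too early and overstate its size.

I will record one identifiable patch of tail in 3D before puncture, at roughly two hours, and then daily for two days or as long as recovery takes, always with the same settings. Vehicle tadpoles will provide the normal timing, although only depleted, punctured ones could expose the effect seen in fish. I will follow individual fibres, setting aside those that start green and listing separately any that brighten early and dim again. Early label that persists calls for a closer look for fusion.

I will show the curve with and without the transient fibres, and date recovery from the first new label that lasts.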